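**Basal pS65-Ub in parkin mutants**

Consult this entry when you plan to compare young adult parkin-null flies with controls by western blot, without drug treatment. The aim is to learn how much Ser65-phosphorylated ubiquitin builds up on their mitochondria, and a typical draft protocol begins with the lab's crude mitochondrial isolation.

1. Start from whole flies. Crude fractions miss the mutant's large increase, possibly through loss of damaged mitochondria.
2. Bead-beat 5–20 flies in 180 µL of cold RIPA, with protease and phosphatase inhibitors to protect the mark. Use three 10-second bursts, cooling between them.
3. Ice for 10 minutes, then remove debris at 21,000 × g for 5 minutes and again for 10.
4. Blot 30 µg, including Pink1 nulls to confirm specificity.
5. To test fractions, prepare split batches both ways and match loading, membrane and exposure. Stay with lysate unless fractions keep the mutant's excess.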